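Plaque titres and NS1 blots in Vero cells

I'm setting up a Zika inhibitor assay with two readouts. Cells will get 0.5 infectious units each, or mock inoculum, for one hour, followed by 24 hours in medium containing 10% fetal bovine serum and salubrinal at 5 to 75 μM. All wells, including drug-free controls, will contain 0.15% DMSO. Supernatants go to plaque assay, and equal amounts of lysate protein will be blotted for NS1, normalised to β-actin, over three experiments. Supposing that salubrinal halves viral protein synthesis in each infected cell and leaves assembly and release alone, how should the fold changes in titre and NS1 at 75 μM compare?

Zika makes its structural proteins and NS1 from one polyprotein, so halving viral protein synthesis halves the supply of both. With assembly and release unchanged, virion output should roughly follow that supply. At 0.5 infectious units per cell, about 40% of cells are infected initially. Because the drug is added after entry, that fraction is the same in all wells, and 24 hours allows only limited secondary spread, which would lower both readouts a little further in treated wells.

Cell death could separate the two measurements, since titre reflects the whole well while the blot is normalised to the protein that remains. However, it would take substantial loss, around a third of the cells or more, to open a gap that these assays could resolve. Salubrinal is generally tolerated at tens of micromolar for a day, particularly in 10% serum, so loss on that scale is unlikely, and it would be evident in the monolayers and in the protein yields you already measure for loading. The 0.15% DMSO is low and matched throughout.

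Plaque counts and blots are both imprecise over a twofold range, so three experiments need not give identical ratios. The fold changes at 75 μM should nevertheless be about the same, with titre falling to roughly half of the drug-free value, a drop of about 0.3 log10, and NS1 relative to β-actin also falling to roughly half.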